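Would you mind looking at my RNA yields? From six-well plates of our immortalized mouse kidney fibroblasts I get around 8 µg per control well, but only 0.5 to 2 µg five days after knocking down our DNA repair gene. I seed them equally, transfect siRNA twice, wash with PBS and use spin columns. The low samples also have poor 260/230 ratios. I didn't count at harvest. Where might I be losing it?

You probably aren't losing much RNA, just harvesting fewer cells. Five days without a repair gene can cause arrest or death while controls keep doubling, and two to four missed doublings would explain your whole gap. The poor 260/230 fits too, because ordinary guanidine carryover dominates in dilute samples.

I'd consider these causes, in order:

1. The knockdown reduces cell number. Pool two or three wells, or harvest at 48 to 72 hours, which also limits secondary stress effects. Confirm with a second siRNA to exclude off-target toxicity.
2. Two transfections are toxic, which matters if your controls aren't transfected identically. Compare untreated, reagent-only and non-targeting wells, and try a single round at 10 nM.
3. Loosely attached cells leave with the PBS. Look before and after washing, and if they do, aspirate the medium and lyse directly.

To tell whether extraction contributes, count a parallel well at harvest, floaters separately. Roughly 10 to 30 pg of RNA per cell in both groups means the columns are fine. If yield per cell is low only after knockdown, check homogenization and RNA integrity.

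For cleaner preps, add an extra ethanol-based wash, spin the column dry, and elute in 30 µL. Even 0.5 µg is plenty for RT-qPCR, so your existing samples are probably usable with equal input and a stable reference gene.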